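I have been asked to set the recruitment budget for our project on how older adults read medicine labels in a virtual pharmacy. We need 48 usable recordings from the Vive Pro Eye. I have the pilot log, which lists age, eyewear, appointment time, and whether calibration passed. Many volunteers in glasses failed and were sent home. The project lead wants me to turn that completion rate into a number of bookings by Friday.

Each pass in this log required infrared light to reach someone's eyes. Glasses tend to shove the headset's lower rubber flaps against its lenses, covering the illuminators, sometimes while the picture still looks perfect. Fog can also spoil calibration, particularly on cold days or at the first appointment. Dividing 48 by this completion rate could therefore mean paying to replace people we can track.

I need a fresh pilot, ideally inviting back those we dismissed. I will warm the headset until its lenses and the volunteer's glasses stay clear when worn. Above all, I will fold the flaps down while easing it on, checking at every fitting that the frames have not pushed them back. We will calibrate with glasses on. After a failure, I will take the headset off, inspect flaps and fog, refit, and retry. Only then will I try the volunteer's own contacts, if available.

I also need to define usable, because glasses degrade tracking even after a pass. I will show head-fixed targets covering the labels' positions and depths, drop each target's first half second, and analyze the following second. The mean angle between the gaze and eye-to-target vectors gives accuracy, and its standard deviation gives precision. I will count identical consecutive samples, which may be disguised tracking loss, and examine each eye, since combined gaze can conceal a bad one. Errors that confuse neighboring label sections call for a refit. This pilot, glasses wearers included, will also determine how large those sections must be.

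Then bookings equal 48 divided by the fraction yielding usable data, rounded up, plus an allowance for missed appointments. I expect most glasses wearers to calibrate, but these fixes rest on informal observation, and reflections or frames may still defeat some. I will log what each refit recovers and budget from that.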